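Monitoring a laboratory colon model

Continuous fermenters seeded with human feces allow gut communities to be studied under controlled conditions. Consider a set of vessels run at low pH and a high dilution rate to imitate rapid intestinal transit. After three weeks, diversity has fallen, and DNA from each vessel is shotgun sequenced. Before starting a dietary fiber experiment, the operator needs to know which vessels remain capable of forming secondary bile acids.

A useful marker must disappear when the producers wash out. Five pathway genes, baiA, baiB, baiCD, baiF and baiH, can fail this test together, as they do in short bowel stool nearly devoid of secondary bile acids. They belong to large enzyme families, so pathway completeness scores probably count relatives from surviving nonproducers.

The decision should rest on baiE. Search all eight proteins, with homologs as decoys, starting at 80% identity over 30 residues and two independent fragments per gene. A vessel is positive when baiE accompanies baiG or baiI, and the common five should also be present. It is negative when all three markers are undetected. Other patterns need inspection, with baiE deciding, since producers can lack either supporting gene.

Negatives are credible only with adequate depth and references spanning Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25. Relaxing identity instead can recruit baiE-like genes outside complete operons.

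These criteria lack independent validation. Check them by assaying deoxycholic acid in effluent from several vessels supplied with cholic acid.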